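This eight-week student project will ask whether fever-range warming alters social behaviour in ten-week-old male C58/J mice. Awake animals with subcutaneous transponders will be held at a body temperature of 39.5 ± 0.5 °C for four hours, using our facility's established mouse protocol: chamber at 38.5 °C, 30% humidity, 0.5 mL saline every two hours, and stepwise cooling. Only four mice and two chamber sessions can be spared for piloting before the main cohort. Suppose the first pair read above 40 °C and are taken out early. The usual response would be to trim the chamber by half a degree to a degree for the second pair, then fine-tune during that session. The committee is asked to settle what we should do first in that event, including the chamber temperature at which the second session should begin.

I would first ask whether the readings were real. Subcutaneous transponders can differ from core temperature, but air at 38.5 °C cannot by itself warm a chip above 40 °C, and two faulty chips seem unlikely. A chamber running hot is possible and cheap to check. Dehydration is a weaker explanation, given scheduled saline and early removal, and 30% humidity already favours evaporation.

That leaves the animals. The protocol relies on a mouse settling about one degree above the air, a margin that depends on heat production. C58/J mice are known for hyperactivity and repetitive jumping, so they may run considerably further above chamber temperature than the mice for which it was developed. I cannot assume that is the cause, but it is a credible risk.

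Would a small trim cover it? It would if the pair had levelled off just above 40 °C. But they were removed early, so I would not know where they were heading, and the reading gives only a lower bound on the overshoot. If their natural margin were, say, three degrees, a chamber at 37.5 °C would still take them to about 40.5 °C. Fine-tuning downward might come too late, because both chamber and mouse cool with a lag, and a second withdrawal would end the pilot without a usable setting. Starting too cool mainly costs time, since I can raise the temperature within the same session.

I would therefore first check the chamber against an independent thermometer at animal height, then begin the second session at a measured 35 °C. From there I would rise in half-degree steps, only after body temperature has levelled off, starting the four-hour clock at 39 °C and keeping the same removal limit. I am confident that approaching from below is the better use of the last pair, though 35 °C is a cautious starting point and the final setting may well be higher.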